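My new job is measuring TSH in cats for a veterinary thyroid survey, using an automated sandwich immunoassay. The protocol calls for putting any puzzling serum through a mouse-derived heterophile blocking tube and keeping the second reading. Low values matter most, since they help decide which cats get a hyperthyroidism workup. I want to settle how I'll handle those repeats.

I can't assume the second reading is better. Scantibodies tubes falsely raise some children's DxI 800 LH results, occasionally tenfold or more, with little change on a Cobas e601. Whether that carries over to feline TSH is something I should check. I'll measure 12 to 15 low sera, ordinary ones included, after an hour in blocking versus plain tubes, since one control could miss it. Any repeatable blocker-only doubling rules out using blocked values as corrections. Either way, I'll hold every increased result until a differently designed assay suitable for cats confirms it.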